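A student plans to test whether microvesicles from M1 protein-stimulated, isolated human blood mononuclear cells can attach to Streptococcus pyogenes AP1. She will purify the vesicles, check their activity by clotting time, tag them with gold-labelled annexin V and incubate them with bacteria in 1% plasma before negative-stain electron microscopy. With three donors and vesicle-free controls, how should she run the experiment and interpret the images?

Annexin V needs calcium to bind phosphatidylserine, so she should keep about 2 mM present from labelling onwards. For each donor, she should confirm that the vesicles shorten clotting time, label them, remove free gold, incubate with AP1, then wash and stain. Identically processed vesicle-free controls will reveal gold sticking to bacteria or plasma material.

Could vesicles from other blood cells block attachment? They might compete in whole blood, but she is asking whether these vesicles can attach, which a purified preparation tests directly.

She should score randomly chosen bacteria blind. Gold-decorated vesicles on the bacterial surface, clearly above control levels for all three donors, would show that they can attach to AP1.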